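How long would you wait before deciding that something doesn't work? Morpholinos, which alter RNA splicing, take days in flat cultures but can keep gaining effect for weeks in lab-grown retina, possibly owing partly to slow entry. An early test rejects a good one.

Likewise, some variants of the protein α-synuclein give little aggregation signal on lipid vesicles long after the normal form has finished. Nobody knows why, but they end up much brighter, reversing the ranking. Both verdicts go wrong because the deadline came from something speedier. Now to your plan.

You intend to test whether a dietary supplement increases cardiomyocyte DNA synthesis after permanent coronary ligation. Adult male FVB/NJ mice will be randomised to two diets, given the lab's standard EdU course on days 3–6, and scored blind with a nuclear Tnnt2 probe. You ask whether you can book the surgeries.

Your deadline also suits something speedier, the promptly dividing interstitial cells. With cardiomyocytes still quiet, both groups could read near zero, and you might abandon a useful supplement.

Untreated mice of this kind peak around days 12–15, with only about 0.5% of border and 2% of infarct cardiomyocyte nuclei labelled. Your window would see a tenth of that or less. Because this response also wanes, a diet that shifts it could seem to change its size. Before booking the full experiment, please pilot both diets in staggered four-day windows across three weeks, including days 12–15. Give 200 µg intraperitoneally daily, harvest two days after the last injection, and compare the groups at their respective peaks.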